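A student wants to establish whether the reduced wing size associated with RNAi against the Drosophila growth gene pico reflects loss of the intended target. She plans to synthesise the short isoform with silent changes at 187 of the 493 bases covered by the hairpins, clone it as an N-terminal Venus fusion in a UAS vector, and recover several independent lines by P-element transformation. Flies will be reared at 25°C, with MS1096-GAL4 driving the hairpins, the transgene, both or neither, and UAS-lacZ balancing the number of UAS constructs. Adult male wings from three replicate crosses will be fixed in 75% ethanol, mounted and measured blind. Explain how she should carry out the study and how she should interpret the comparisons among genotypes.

The obvious reading is that, if recoded pico restores wing size while the hairpins are expressed, the defect came from losing pico. The transgene replaces the intended protein, while any off-target gene stays silenced.

She should sequence the construct, establish several insertions and confirm Venus fluorescence in wing discs. Because MS1096-GAL4 is X-linked, she should cross driver females to males carrying the UAS constructs, using autosomal insertions so that sons inherit them. She then measures wing area blind in the four genotypes, using one wing per male and treating crosses as the replicates. Hairpins alone against the lacZ control establishes the defect, hairpins plus transgene against hairpins alone measures rescue, and transgene alone shows the effect of extra Pico.

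What could undo this reading is that Pico promotes growth, so the transgene might enlarge wings enough to mask an unrelated defect. Her four genotypes let her distinguish this from rescue. An independent off-target effect should still shrink transgene-expressing wings by roughly the same proportion as control wings, whereas an on-target effect should largely disappear. For illustration, if control, hairpin and transgene wings measure 100, 75 and 110, independent effects predict about 83 for the combination, while true rescue predicts roughly 100–110. Dilution of GAL4 cannot explain that difference, because UAS-lacZ equalises the number of constructs. The transgene should also escape silencing, since changing 38% of the bases, spread across the region, leaves essentially no matching 21-base stretches.

The straightforward reading therefore holds for this design. Restoration towards the transgene-only size in several lines is strong evidence that the small wings reflect loss of pico, and that the short isoform can supply the missing function. Partial rescue supports at least a partial contribution, while failure would be inconclusive, because the tagged short isoform might not replace everything that was lost.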